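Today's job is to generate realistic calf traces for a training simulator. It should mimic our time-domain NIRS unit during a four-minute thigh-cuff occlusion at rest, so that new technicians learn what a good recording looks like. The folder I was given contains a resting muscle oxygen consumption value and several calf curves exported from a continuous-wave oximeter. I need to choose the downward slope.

Nothing in this folder tells me what our unit will display. Slopes depend heavily on the instrument, and seeing deeper need not mean dropping faster. On forearm, time-domain saturation can lose only about 4 points a minute where a continuous-wave monitor loses around 11. An overly steep simulation would teach trainees to blame good cuffs. I cannot assume those forearm numbers hold for calf, either. I will collect pilot calf traces on our unit, verify that distal flow stops, and fit the first minute. Then I will simulate baseline minus rate times time, checking for later flattening.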